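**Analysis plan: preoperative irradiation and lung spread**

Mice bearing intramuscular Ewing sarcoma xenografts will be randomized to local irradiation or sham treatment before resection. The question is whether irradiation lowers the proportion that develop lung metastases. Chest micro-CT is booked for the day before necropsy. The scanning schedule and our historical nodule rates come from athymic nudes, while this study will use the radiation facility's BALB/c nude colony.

**Primary endpoint.** We will compare histological incidence between arms. CT positivity equals incidence multiplied by a sensitivity that depends on lesion size. In this host, metastases could remain common but too small to resolve, leaving both arms with clear scans at any sample size.

**Scoring.** All lungs will be fixed regardless of scan result and read on evenly spaced hematoxylin and eosin sections. Presence, number and size of foci will be recorded separately. Doubtful foci will be stained for a human tumor marker. Negative lungs will be recut, with denser sampling if foci emerge.

**Pilot.** Evidence for this host effect is limited and inconsistent across laboratories. We will therefore first scan and section about ten untreated mice, resected at 0.8–1 cm³, and calculate the share of histology-positive lungs that CT detects.

**Sample size.** For 80% power at two-sided 5% significance, n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)², where m averages the histological incidences a and b. Provisional values of 0.60 and 0.20 require 23 evaluable mice per arm, subject to the pilot.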